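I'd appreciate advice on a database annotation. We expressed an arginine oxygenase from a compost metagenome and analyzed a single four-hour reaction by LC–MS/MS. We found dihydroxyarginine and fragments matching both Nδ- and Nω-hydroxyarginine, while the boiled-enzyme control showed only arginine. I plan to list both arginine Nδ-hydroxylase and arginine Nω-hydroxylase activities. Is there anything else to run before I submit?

Yes, check whether one isomer comes from dihydroxyarginine, which can lose a hydroxyl by itself. Your boiled control had none to lose it from. Quench a new reaction, remove the protein, add an internal standard and measure both isomers promptly. Rerun that sample after a few hours, a day and a week at room temperature. An isomer that increases as dihydroxyarginine declines has a source besides your enzyme. Direct formation remains possible, but annotate that activity only with independent evidence, such as the isomer appearing before any dihydroxyarginine does.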